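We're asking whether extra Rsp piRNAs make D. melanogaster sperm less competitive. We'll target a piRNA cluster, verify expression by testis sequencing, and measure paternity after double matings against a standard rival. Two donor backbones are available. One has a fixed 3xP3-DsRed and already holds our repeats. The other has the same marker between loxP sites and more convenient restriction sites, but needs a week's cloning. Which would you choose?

The first commits you to keeping a busy promoter within the heterochromatin under study. Such a neighbour may affect how transcripts mature, so that they appear in a library without doing their job. Were 3xP3 to have that effect, paternity would look normal and you would miss a real cost to sperm.

Evidence is limited to one insertion, but a marker can mask a cluster insert's phenotype despite verified overexpression, so spend the week on the second backbone. Remove DsRed with Cre, segregate Cre away, and use PCR to confirm that you lost only the marker. Compare expression and paternity across parental, marked and excised lines before accepting a null. Back this up by increasing output from the endogenous repeats. If that means knocking out Kipferl, first demonstrate with sequencing replicates that Rsp small RNAs actually rise in testes of the competing genotype.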